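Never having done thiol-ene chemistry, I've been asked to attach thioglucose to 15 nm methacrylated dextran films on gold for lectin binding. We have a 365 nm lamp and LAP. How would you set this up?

I'd irradiate the films under a thin layer of degassed thioglucose and LAP. Methacrylates also polymerise with each other, so use as much thiol as the film tolerates and expect some crosslinking.

1. Prepare fresh 100 mM thioglucose with 0.1% w/v LAP in phosphate buffer, protected from light. Adjust to about pH 6 after dissolving, because the sodium salt is basic and the radical reaction needs protonated thiol.
2. Bubble with nitrogen for ten minutes, apply about 20 µL per square centimetre and add a glass coverslip. Allow five minutes for swelling.
3. Illuminate at 5 to 10 mW/cm², wearing UV eye protection. Compare one, three and five minutes, and keep the shortest that works.
4. Wash three times in water, then soak in buffer for an hour.
5. Check dry thickness on your first films by ellipsometry. Concentrated thiol may displace dextran that is only adsorbed on gold, though this brief exposure may spare it. If they end up thinner than a buffer-only control, try 10 to 25 mM.
6. Test lectin binding alongside controls made without light and without thioglucose. The dark control matters because thioglucose also binds gold directly.

If grafting is poor, repeat with fresh solution. Michael addition overnight at pH 8 to 8.5 avoids radicals, but is sluggish with methacrylates and risks ester hydrolysis and film loss.

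Check your lectin before starting. The usual reagent is 1-thio-β-D-glucose, whereas concanavalin A prefers α-mannose and α-glucose and can bind dextran itself. For that lectin, an α-mannoside with a thiol spacer should give a much clearer result.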